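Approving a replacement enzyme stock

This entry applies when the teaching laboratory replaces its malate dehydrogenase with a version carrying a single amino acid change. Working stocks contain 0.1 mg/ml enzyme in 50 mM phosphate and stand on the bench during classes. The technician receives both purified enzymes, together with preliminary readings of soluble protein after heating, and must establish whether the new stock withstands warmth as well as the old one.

Heat stability depends on the surrounding medium. Questions about cells call for an added crowder, because buffer can hide a variant's defect. These stocks are dilute, so phosphate alone suffices.

1. Prepare both enzymes at working strength, because concentration affects aggregation.
2. Heat triplicates together for two hours across 37–70°C, so that exposures match.
3. Chill and spin at 10,000 × g for 20 minutes to remove precipitate.
4. Divide soluble protein by each enzyme's 4°C value to correct for starting amounts.
5. Compare the fitted midpoints and accept the result, since it describes the actual stock.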